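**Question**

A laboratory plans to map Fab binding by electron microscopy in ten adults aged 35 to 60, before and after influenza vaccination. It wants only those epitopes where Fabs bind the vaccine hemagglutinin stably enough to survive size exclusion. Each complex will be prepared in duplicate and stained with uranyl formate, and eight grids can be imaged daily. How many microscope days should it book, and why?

**Model answer**

The schedule depends on how many antigens are needed, because a purification precedes the measurement and such steps discard weakly attached material. Continuous detergent does this to a membrane protein in mature Toxoplasma cysts, making it seem absent from their edge. In adults, recalled Fabs that prefer older strains are probably lost from vaccine hemagglutinin during purification, so a survey of all boosted sites needs historical antigens too.

The loss causes error only if those weak binders are wanted. This laboratory seeks stable binding to the vaccine strain, so Fabs that fall off are outside its question.

The vaccine antigen alone is therefore sufficient. Ten donors, two bleeds and two preparations give 40 grids. The laboratory should book five days and compare each donor's paired maps as usual.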